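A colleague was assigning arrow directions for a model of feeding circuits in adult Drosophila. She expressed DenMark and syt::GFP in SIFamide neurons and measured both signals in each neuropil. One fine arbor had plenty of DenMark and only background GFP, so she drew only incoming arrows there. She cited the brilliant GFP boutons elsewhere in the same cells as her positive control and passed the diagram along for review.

Peptides and classical transmitters occupy different vesicles, and in a peptidergic neuron syt::GFP may report mostly the peptide-filled, dense-core kind. Her control is therefore the weak point. Those boutons could shine because they are packed with SIFamide, while small clear-vesicle synapses on the fine arbor go undetected. The diagram should currently read "input, with synaptic output unresolved."

She should repeat the imaging with nsyb::GFP and counterstain both reporter genotypes for SIFamide. Membrane-labeled single-cell clones would exclude overlap between different cells. If syt::GFP mirrors the peptide, and the fine arbor has nsyb::GFP puncta without peptide, she should add a provisional outgoing arrow. If neither vesicle reporter labels it, her original reading is reasonable.

An outgoing arrow then needs serial-section immunogold electron microscopy showing clustered clear vesicles or a dense bar across from a postsynaptic thickening. That check matters because the reporter bias is inferred from staining in a single, different cell class. A few such contacts would justify the arrow without establishing its weight in the model.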